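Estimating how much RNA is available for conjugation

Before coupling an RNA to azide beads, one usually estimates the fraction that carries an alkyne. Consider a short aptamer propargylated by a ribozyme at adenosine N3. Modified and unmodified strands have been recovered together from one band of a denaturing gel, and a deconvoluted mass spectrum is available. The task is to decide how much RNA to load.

Count the peak 28.03 Da above unmodified RNA as the reactive product. The initial adduct (+38.02) opens by hydration (+56.03) and loses its formyl group during gel purification, leaving an aminoimidazole that retains the alkyne. Integrating only +38 or +56 would make a usable preparation appear empty.

Divide the +28 intensity, plus any residual +38 and +56, by the sum of these and the unmodified signal. This fraction is approximate because it assumes equal ionisation. Divide the required amount of alkyne by it, and verify reactivity with a small biotin azide click and gel shift.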